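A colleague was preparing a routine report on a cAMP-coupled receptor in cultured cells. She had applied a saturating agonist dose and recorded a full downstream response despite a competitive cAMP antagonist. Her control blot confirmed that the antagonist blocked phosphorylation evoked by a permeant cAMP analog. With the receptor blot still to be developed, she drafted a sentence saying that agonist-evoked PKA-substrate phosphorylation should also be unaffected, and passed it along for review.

The draft should predict partly reduced phosphorylation. A downstream response can stay maximal as long as the small PKA pool serving it remains sufficiently active, but a whole-cell blot also counts pools with less to spare. Her functional result therefore cannot establish that the bands will resist inhibition. She should match agonist and analog doses for phosphorylation, subtract basal signal, and report one minus the ratio of the inhibited increase to the uninhibited increase. Support across cell types is limited, so the size of the drop must come from her own blot.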